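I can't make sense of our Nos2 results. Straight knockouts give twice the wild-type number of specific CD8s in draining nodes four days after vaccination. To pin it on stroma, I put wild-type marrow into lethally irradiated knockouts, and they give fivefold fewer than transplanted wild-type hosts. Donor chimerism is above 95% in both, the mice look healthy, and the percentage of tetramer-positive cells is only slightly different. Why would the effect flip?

With similar percentages but fivefold fewer cells, your knockout hosts probably have fewer CD8s in the node overall, so priming may not have flipped. My first suspect is failed trapping. Inflamed nodes swell by retaining circulating lymphocytes, and this can fail in irradiated Nos2 knockouts even when intact knockouts swell normally, possibly through poor vasodilation.

Compare total node cells, B cells and CD8s in your existing files. Check viability to exclude poor recovery, then repeat with counting beads, nondraining nodes, unirradiated mice and unvaccinated controls for every group.

Divide vaccinated by unvaccinated cellularity within each group. A ratio near one in knockout hosts, while controls swell, means trapping failed and the stromal question is unresolved, even using percentages. Try stromal conditional deletion without irradiation, or coculture with wild-type and knockout stroma, which may exaggerate suppression.

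If T cells are selectively low, including in spleen, suspect poor reconstitution, which 95% chimerism doesn't exclude. Wait until week 10 to 12, or transfer equal numbers of labeled TCR transgenic cells and measure division.

The original doubling could also come from myeloid Nos2, which your wild-type marrow restored. Knockout marrow into wild-type hosts would test that, though those chimeras may respond poorly despite normal swelling.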